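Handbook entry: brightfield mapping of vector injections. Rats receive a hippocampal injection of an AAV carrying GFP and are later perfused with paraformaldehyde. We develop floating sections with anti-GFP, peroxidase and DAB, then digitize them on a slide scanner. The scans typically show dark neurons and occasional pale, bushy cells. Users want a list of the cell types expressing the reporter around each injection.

1. Reserve neighboring sections before listing astrocytes as negative. Aldehydes probably conceal GFP epitopes, and astrocytes can go undetected even when neurons stain darkly. DAB depends on antibody binding just as immunofluorescence does.
2. Before blocking, hold one series at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine, then cool and rinse. This is the key step, and detergent or room-temperature glycine should not be assumed to replace it. Leave the neighbors unheated for comparison.
3. Include uninjected brain in both series, because heat can change background.
4. Match antibodies, development times and scanner settings, so that differences reflect heating.
5. Identify astrocytes with S100β in a distinguishable chromogen, since shape alone is unreliable. Divide double-labeled cells by all S100β-positive cells at matched distances from the injection.
6. Adopt heating if that fraction rises with clean controls, intact tissue and preserved marker staining. Otherwise omit it, because the supporting evidence is narrow and the benefit may vary with fixative and antibody.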